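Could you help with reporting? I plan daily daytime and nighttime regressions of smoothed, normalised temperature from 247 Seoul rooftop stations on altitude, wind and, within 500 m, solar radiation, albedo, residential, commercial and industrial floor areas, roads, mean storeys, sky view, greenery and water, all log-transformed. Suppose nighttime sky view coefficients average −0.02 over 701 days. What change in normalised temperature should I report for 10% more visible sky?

Report that 10% more visible sky is associated with about 0.19% lower nighttime normalised temperature, on average across the 701 days, with the other predictors held constant.

Because temperature and sky view are both logged, the coefficient is an elasticity, so the change is 100 × (1.10^−0.02 − 1), or −0.19%. The 10% is a relative increase, such as a sky view factor rising from 0.50 to 0.55. The result is likewise a percentage of your normalised temperature, so expressing it in degrees would require undoing the normalisation at a stated reference value. The negative sign makes physical sense, since surfaces exposed to more sky lose longwave heat more readily at night.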